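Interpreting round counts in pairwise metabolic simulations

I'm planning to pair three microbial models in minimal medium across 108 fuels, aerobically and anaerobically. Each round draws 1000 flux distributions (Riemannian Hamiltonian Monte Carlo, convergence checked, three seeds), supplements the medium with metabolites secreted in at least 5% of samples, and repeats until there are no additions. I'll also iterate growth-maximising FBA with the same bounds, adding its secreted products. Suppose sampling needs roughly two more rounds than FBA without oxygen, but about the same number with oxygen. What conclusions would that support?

I'll start with what a modelled cell experiences. In each round it sits at steady state in a fixed medium, and then finds new compounds available. No time passes and nothing accumulates. Under FBA it releases only what accompanies one growth-maximising solution, whereas under sampling it can grow slowly and release almost anything feasible. Rounds therefore count successive expansions of the available metabolite set.

Could the 5% cutoff create the gap? A late metabolite hovering around 50 of 1000 samples could add a round, but an average gap of two would need this to happen repeatedly across many fuels and pairs. Sampling explores the interior of the feasible space, so an export-only flux that can be positive is positive in nearly every draw, while a blocked one never is. Reversible exchanges can be borderline, but those compounds are generally in the medium already and cannot count as additions. With a sensible numerical tolerance for zero, I expect little cutoff effect, and the saved frequencies will show whether any additions were marginal.

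I also wonder whether FBA stops early because the solver returns just one of several equally good solutions. That could shift individual counts, but it would have to do so consistently, and mainly without oxygen, to explain the pattern. Flux variability analysis at maximal growth would show how much it contributes.

I would conclude that, in these models, sampling sustains a longer sequence of medium expansion than growth-maximising FBA under anaerobic conditions, while the two have similar expansion depth aerobically. A plausible explanation is that suboptimal secretions relieve anaerobic redox or energy limits and open further pathways, which the identities of the late additions can test. Equal aerobic counts need not mean equal final media, and extra rounds alone do not demonstrate more cooperation, cost-free secretion or slower stabilisation in real cultures.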